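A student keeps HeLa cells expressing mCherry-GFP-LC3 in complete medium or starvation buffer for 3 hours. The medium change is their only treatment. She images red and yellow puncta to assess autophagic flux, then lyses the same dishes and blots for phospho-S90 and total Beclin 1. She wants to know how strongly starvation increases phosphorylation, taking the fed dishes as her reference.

**When would fed cells give a misleading reference?**

They would if they had received bafilomycin A1. At 100 nM for 3 hours, it induces S90 phosphorylation despite plentiful nutrients. N-acetylcysteine prevents this, which suggests that reactive oxygen species are responsible.

**Does that concern apply to her dishes?**

No. She assessed flux with a fluorescent reporter and changed only the medium, so every lysate is drug-free.

**How should she proceed?**

She should divide phospho-S90 by total Beclin 1 in each lane, then divide the starved value by the fed value, as planned.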